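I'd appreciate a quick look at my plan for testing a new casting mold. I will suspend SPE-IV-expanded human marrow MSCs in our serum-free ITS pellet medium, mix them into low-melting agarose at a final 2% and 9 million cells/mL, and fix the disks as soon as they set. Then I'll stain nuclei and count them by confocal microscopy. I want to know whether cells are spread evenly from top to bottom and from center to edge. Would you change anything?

Mix the suspension thoroughly just before dispensing each disk, because clumping and settling in liquid agarose will largely determine what you see. Hold it near 37°C, pipette gently to avoid bubbles, and record the casting order.

Your medium would need changing if these disks were going into culture. SPE-IV-expanded marrow MSCs die when cultured in agarose in the ITS pellet medium, and for that work you include 5% SPE-IV from embedding to maintain good viability at day 10. But you are fixing as soon as the gel sets. The positions of the nuclei do not depend on survival in culture, so you need no supplement.

After fixation, cut a vertical slice through the middle of each disk and image the cut face, so that signal loss with depth doesn't masquerade as a gradient. Count nuclei in equal volumes at the top, middle and bottom, both centrally and near the rim. Compare those densities across several disks, including early and late casts. Go ahead and cast in the medium you have.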